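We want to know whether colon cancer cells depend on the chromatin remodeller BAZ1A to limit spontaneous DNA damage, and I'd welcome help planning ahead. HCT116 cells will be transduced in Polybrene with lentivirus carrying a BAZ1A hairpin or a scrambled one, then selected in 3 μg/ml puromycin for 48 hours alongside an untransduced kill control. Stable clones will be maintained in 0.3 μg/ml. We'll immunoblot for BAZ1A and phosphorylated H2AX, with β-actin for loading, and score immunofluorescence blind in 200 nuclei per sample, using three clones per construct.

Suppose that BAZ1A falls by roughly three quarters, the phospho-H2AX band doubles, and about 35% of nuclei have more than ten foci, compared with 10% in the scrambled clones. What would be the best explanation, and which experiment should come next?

I notice first that the blot and the foci agree, and that a remodeller involved in replication and repair could plausibly produce this result. Could the procedure do it instead? Polybrene, integration and selection are shared with the scrambled clones, and their acute effects should be gone after clonal expansion. Maintenance puromycin would have to stress the knockdown clones selectively, which seems unlikely at a tenth of the dose they already survived.

I take the single hairpin more seriously. Three clones make an insertion-site accident unlikely, but all share the same off-target transcripts, and a scrambled sequence doesn't control for those. One suppressed replication or repair gene could give an effect this size, so this is the main open alternative, though less economical than the measured loss of BAZ1A.

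I also wonder whether the signal reflects more S-phase or dying cells. A rise from 10% to 35% would need a substantial cell-cycle shift, and apoptosis tends to give diffuse or ring-shaped staining instead of discrete foci. Neither seems likely to explain it all.

My best explanation is that BAZ1A depletion increases spontaneous DNA damage in HCT116 cells, through more lesions forming or slower repair. Next I would restore hairpin-resistant BAZ1A at near-normal levels in the knockdown clones, alongside empty vector. I would expect the band and foci to return towards the scrambled baseline, while failure despite good expression would point to an off-target effect. Adding EdU and 53BP1 staining would show whether the signal is tied to replication and likely reflects breaks.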